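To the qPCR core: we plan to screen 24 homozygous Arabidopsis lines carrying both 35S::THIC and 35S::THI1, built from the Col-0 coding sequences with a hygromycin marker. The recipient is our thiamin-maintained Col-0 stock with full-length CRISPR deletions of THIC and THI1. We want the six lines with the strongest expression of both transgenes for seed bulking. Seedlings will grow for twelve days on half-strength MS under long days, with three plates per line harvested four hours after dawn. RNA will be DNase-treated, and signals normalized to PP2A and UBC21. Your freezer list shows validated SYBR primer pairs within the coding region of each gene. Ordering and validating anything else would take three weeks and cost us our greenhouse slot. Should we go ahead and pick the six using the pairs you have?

Primers within a coding region amplify any cDNA containing that sequence, so ordinarily they would add native THIC and THI1 transcripts to those from the transgenes. That would be a reason to order transgene-specific pairs. Here, however, the recipient carries full-length deletions of both genes, leaving no native transcript or residual fragment to amplify. The constructs use Col-0 coding sequences, so the validated pairs should match, and the transgenes are the only source of either target.

Transgene DNA could give the same product, especially as the constructs lack introns. The RNA is DNase-treated, though, and the lines of interest are the strongest 35S expressers, whose transcripts should far outnumber any remaining DNA copies. Primer dimers and off-target products are likewise unlikely to compete with abundant template when the pairs are already validated.

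Thiamin supplementation might seem able to mask expression, because native THIC is repressed through a thiamin pyrophosphate riboswitch. That element lies in the 3′ untranslated region and is not part of a coding-sequence construct. Daily rhythms in expression are covered by the fixed harvest time, and two established reference genes with three plates per line give reasonable protection against differences in input and growth. Silencing in some lines would lower their transcript levels, which is something the screen ought to register. Unequal efficiency between the two primer pairs does not disturb the ranking, since each gene is compared with itself across lines.

New primers would therefore measure the same transcripts at the cost of three weeks and the greenhouse slot. The screen should go ahead with the existing pairs, ranking the lines separately for each gene and bulking the six whose weaker rank is best. Confidence is high that this will identify the strongest expressers of both transgenes.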